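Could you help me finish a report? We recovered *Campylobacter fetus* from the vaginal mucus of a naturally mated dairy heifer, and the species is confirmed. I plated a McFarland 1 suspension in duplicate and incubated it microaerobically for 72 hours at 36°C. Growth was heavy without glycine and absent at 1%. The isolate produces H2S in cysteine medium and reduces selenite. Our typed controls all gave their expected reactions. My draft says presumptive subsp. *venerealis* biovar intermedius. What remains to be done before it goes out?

Glycine tolerance in subsp. *venerealis* can reach 1.1%, which makes a positive 1% plate ambiguous. An isolate that grows there needs testing over a range of concentrations, and must grow past 1.1% to be called subsp. *fetus*. Yours failed at 1% while thriving without glycine, so that ambiguity does not arise. The conventional interpretation holds, and you have no further plates to pour.

I would proceed as follows.

1. Keep your drafted identification. Glycine sensitivity supports *venerealis*, while H2S production and selenite reduction distinguish intermedius from classical strains.
2. List the two glycine concentrations, the incubation conditions, both biochemical reactions and the control results.
3. Retain the word "presumptive," since phenotype and genotype occasionally disagree, and forward the culture for routine genetic confirmation. Intermedius normally carries both ISCfe1 and *tcyB*.
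4. Tell the herd veterinarian today that bovine genital campylobacteriosis is suspected, and make whatever notification your authority requires.

The preliminary report can go out while the reference laboratory does its work.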